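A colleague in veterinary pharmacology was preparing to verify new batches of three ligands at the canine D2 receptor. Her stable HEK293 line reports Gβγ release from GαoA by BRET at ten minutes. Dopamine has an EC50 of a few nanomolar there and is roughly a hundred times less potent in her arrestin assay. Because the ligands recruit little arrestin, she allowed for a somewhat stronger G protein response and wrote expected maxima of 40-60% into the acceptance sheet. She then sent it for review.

The expected maxima should be 95-100% of dopamine. As written, the sheet could reject perfectly good batches. Dopamine's large potency gain at GαoA points to many spare receptors, which let even a very weak agonist saturate the sensor. A moderate upward adjustment does not allow for this.

The work should be revised as follows.

1. Confirm the amplification by running dopamine across the readouts, with aripiprazole as a weak partial agonist control. If aripiprazole matches dopamine at GαoA, those plateaus cannot rank efficacy. Findings are mixed between labs and may not transfer to this canine line, so do this before approving the sheet. Repeat it if expression falls or the read time is shortened.

2. Test each batch up to about 10 µM and leave the fitted maximum free. Expect full-height curves, with EC50 values that move less between assays than dopamine's does.

3. Verify partial efficacy with Gαi1 activation or arrestin recruitment. Use the same read time throughout, because binding kinetics can imitate bias, and hold GRK2 constant, because it boosts arrestin recruitment.

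4. If the sheet is to mention bias, fit each pathway globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists.

5. Subtract dopamine's log(τ/KA) from each ligand's value within each pathway. Report bias only if these differences vary significantly between pathways, and check it against a second G protein. A full GαoA curve alongside a small arrestin curve can be unbiased, while an undetectable arrestin response leaves bias unquantified.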